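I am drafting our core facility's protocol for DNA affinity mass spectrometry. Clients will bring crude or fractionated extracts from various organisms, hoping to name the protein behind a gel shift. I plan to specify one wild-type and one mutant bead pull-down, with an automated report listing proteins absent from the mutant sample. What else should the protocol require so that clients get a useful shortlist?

Require a gel shift of both eluates. The factor can leak onto mutant beads, in which case your report could erase it. Background can also swamp it.

Include an optional crossed capture. Split extract containing 0.15 M KCl and 15 µg/mL poly(dI-dC) between the two bead types, then move each supernatant to fresh beads of the other type. Wash with increasing salt and elute with 1 M KCl. The final mutant beads receive extract already depleted by wild-type DNA, so little factor reaches that control.

Subtract that control and sort by spectral count, as over a hundred proteins may remain. Advise clients to test leaders singly and together, then confirm by competition and supershift.

What works for prefractionated fly Elba need not improve your clients' samples, especially crude ones, so make a pilot mandatory. Use equal bead volumes in both rounds and examine all four eluates by gel shift and silver stain. Specify crossing when it reduces background or control activity and preserves most wild-type activity, and a single pass otherwise.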